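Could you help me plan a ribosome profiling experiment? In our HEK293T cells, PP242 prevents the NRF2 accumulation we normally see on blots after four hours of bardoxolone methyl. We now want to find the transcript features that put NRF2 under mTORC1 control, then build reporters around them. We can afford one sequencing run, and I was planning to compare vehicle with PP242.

First, see whether Torin1 reproduces the block at doses matching PP242's suppression of phospho-4E-BP1 and phospho-S6K. Blot vehicle, both inhibitors, rapamycin and starvation, each with and without bardoxolone methyl, and compare normalized NRF2 gains. In your cell line, PP242 can be the only one that blocks induction, although experience differs among labs, so check yours. That outcome would suggest an off-target effect, which your sequencing could wrongly credit to mTORC1 because PP242 also alters mTOR-dependent translation. If Torin1 blocks induction too, confirm genetically, then profile with both inhibitors.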